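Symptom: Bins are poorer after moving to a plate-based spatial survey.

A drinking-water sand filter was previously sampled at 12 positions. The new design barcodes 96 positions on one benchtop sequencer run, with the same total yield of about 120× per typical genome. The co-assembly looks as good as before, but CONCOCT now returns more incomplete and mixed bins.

Likely cause: Depth per position has dropped from 10× to about 1.25×. CONCOCT clusters log coverages after adding pseudocounts, and near zero these values are badly distorted. Assembly still looks fine because it uses the combined reads.

Fix for existing data: Rebin with a multinomial mixture such as MetaGen. Supply raw read counts per position for contigs over about 1 kb. The model estimates each genome's share of reads across positions and assigns each contig to the genome that best explains its counts, so even sparse positions contribute. Select the cluster number by BIC. Strains and organisms with proportional abundances may stay mixed. Do not collapse all positions into one coverage column, which discards the spatial contrasts.

Fix for the next run: To keep CONCOCT, return to 10–20 contrasting positions, each mapped separately. You may miss very localized organisms.

Confirmation: Not every lab sees this penalty. Simulate both layouts at your total yield and compare the binners' precision and recall, then assess the real bins with single-copy genes.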